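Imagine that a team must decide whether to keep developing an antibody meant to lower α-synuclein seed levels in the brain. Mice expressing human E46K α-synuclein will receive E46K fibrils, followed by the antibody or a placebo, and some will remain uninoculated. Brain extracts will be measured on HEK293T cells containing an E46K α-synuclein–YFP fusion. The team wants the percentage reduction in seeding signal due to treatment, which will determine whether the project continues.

Can these measurements give that percentage?

No. This reporter misses such brain seeds, so both arms will sit at background whether or not the antibody works.

What should the team measure instead?

They should use full-length E46K,A53T cells, which detect them. Because no line suits every seed, they should first compare it with E46K, wild-type and A53T cells on aggregate-confirmed and uninoculated brain.

How should they decide?

They should subtract uninoculated-brain background from both arms, calculate 100 × (1 − treated/placebo), and judge the antibody on the double-mutant readings.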